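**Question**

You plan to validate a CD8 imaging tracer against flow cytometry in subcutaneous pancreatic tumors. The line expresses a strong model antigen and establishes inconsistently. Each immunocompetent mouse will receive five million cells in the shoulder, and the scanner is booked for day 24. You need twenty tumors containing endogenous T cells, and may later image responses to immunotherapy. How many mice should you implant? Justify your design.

**Model answer**

The number depends on attrition, and here the thing being measured causes the attrition. Wherever an early response can eliminate the specimen, late sampling captures only the cases that escaped it. Adding replicates replaces the losses but keeps that selection.

The tracer's targets, CD8 cells, can slow or reject these grafts. Twenty implants would probably leave scanner slots empty, and the surviving tumors might overrepresent weak responders.

I would therefore improve take before fixing the number, using a single intraperitoneal injection of 200 µg depleting anti-CD8 on day 0. This can allow tumors in all mice and still leave plenty to image. CD8 cells recover by about three weeks and form an abundant infiltrate bearing exhaustion markers, probably because the tumor goes on supplying antigen as the antibody fades.

No general take rate is known, so I would pilot against an isotype control and, if take is complete, implant twenty plus a few spares. Blood checks within days and then weekly should show depletion followed by recovery before scanning.

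The immunotherapy extension needs more animals. Blocking the implantation response can prevent later cures by radiation plus anti-CTLA4, so I would add undepleted mice receiving identical therapy and compare both responses and CD103 on tumor-specific CD8 cells.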